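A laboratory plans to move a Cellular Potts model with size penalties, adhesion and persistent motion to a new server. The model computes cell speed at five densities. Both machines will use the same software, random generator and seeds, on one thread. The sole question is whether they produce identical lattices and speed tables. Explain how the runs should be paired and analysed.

Random variation would normally call for many replicates, but matching generators and seeds on one thread removes that source of disagreement. The model does propel objects whose wholeness isn't guaranteed. Such cells can fragment and pass through neighbours, which is probably why simulated speed sometimes rises with crowding, and agreement between runs cannot reveal it.

To mislead, however, that artefact needs someone to read the curve as a statement about cells. Here the claim concerns only whether two computers perform the same calculation. If they do, any fragments will appear at the same pixels on both. If the lattices differ, the machines disagree, whether or not the cells are whole.

The laboratory should therefore leave the model unchanged, pair runs by density and seed, and compare lattices pixel by pixel and tables entry by entry, reporting the first step at which any pair diverges.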